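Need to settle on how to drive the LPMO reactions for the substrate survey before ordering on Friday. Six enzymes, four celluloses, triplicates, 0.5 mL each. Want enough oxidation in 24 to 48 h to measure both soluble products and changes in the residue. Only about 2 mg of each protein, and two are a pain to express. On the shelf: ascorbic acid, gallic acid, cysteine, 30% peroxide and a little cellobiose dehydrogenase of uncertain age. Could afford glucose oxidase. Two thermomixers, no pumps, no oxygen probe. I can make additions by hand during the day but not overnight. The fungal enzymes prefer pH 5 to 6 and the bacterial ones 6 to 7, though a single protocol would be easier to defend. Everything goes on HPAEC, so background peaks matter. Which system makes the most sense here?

Use gallic acid in air. It generally sustains reactions overnight better than ascorbate and is less sensitive to stray copper. Your cellobiose dehydrogenase would oxidize the sugars you are measuring, while glucose oxidase adds glucose and gluconate peaks.

1. Start with 1 µM copper-loaded, desalted enzyme, 10 g/L cellulose (2 to 5 for swollen cellulose) and 1 mM fresh gallic acid in 50 mM sodium phosphate, pH 6.0. Twelve reactions consume about 0.2 mg of a 30 kDa protein.
2. Incubate in 2 mL tubes at 30 °C and 1,000 rpm. Run one complete replicate per batch, with enzyme-free blanks for each cellulose, so everything fits your thermomixers.
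3. Withdraw 50 µL of suspension at 24 hours and harvest at 48. Filter the liquid promptly. Wash and heat the residue, then digest a portion with LPMO-free cellulase to measure bound oxidation.

Before Friday, pilot one plentiful fungal enzyme and one bacterial enzyme against 1 mM ascorbate, sampling at 6, 24 and 48 hours. Inject an aged gallic acid blank spiked with standards to check for interference.

If only the bacterial enzyme is sluggish, try pH 6.5 throughout. If yields or backgrounds remain poor, use 1 mM ascorbate. Should that stall early, test fresh enzyme alone first, since reductant can outlast the enzyme and adding both can lower the yield. If it is merely slow, add 25 µM peroxide three or four times a day, repeating the ascorbate daily only if that helps. Neither route needs glucose oxidase.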